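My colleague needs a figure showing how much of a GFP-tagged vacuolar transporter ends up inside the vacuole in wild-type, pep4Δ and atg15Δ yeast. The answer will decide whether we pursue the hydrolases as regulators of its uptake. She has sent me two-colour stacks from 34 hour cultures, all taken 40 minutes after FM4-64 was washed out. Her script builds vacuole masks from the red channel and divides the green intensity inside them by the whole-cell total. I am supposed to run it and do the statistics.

Every ratio depends on red meaning vacuole, and I doubt that it does here. Forty minutes suits log phase, whereas early stationary wild type calls for around 3 hours. Both deletions slow delivery further. Masks drawn around endosomes or the plasma membrane could therefore manufacture a genotype effect.

I will overlay the masks on any transmitted light images first. Where they disagree, I must redraw them from transmitted light and report incomplete labelling by strain, or request new stacks.

For a repeat, she should use each culture's cell-free spent medium throughout, since refeeding can suppress transporter internalization. After a 5 minute, 2 µM pulse and washing, she should test chases of 3, 4 and 5 hours at 30 °C, comparing the frequency of true rims with that of surface or dotted signal. Each strain gets its shortest trustworthy chase, timed to end at hour 34, and wild type also gets the longest.

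This guidance has only qualitative backing, and the mutants may never stain cleanly. I will run the statistics once the boundaries are verified.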